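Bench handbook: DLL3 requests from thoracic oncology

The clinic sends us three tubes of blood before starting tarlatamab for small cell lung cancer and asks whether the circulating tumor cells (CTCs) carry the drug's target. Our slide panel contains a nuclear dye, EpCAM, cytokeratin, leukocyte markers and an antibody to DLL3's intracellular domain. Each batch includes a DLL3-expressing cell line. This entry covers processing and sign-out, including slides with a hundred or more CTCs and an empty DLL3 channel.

Never sign out "target absent" from this panel alone. Our stain and the drug bind on opposite sides of the membrane, and a differently spliced tail may escape detection in a treatable tumor. The batch control cannot flag a patient's variant, however many cells you score.

1. Note both epitopes on the worksheet, so that the reviewer sees what was actually tested.
2. Enrich by removing blood cells, then split the product for the panel, a second stain and RNA. All three must represent the disease before treatment.
3. Accept DLL3-only cells as CTCs if leukocyte markers are absent, because epithelial markers often miss them.
4. Express DLL3-positive CTCs as a percentage of all CTCs, using healthy donor slides to discount background. Treat 25% as a working cutoff that requires fresh validation whenever the antibody changes.
5. If CTCs are numerous but negative, release this wording to prevent overinterpretation: "Cytoplasmic epitope not detected. DLL3 may be low, or present as a variant that retains the drug's site. Tarlatamab binding remains undetermined pending extracellular testing. Do not withhold treatment solely on this result."
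6. Apply an extracellular antibody to the second portion, omitting permeabilization where possible so that signal reflects accessible protein. Prefer one matched to the drug's epitope, and validate it with our fixative, which could mask the site.
7. Amplify and sequence the tail-encoding stretch from the RNA portion and from the batch control. Measuring quantity alone would overlook a splice change.
8. Amend the report using both results. Positive extracellular staining with altered tail splicing favors a false negative. Negative staining at both ends with minimal transcript favors low expression, subject to assay sensitivity and unsampled disease.

Tell the requester that low scores are generally unfavorable, that little evidence yet supports the splicing explanation, and that our follow-up is investigational.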